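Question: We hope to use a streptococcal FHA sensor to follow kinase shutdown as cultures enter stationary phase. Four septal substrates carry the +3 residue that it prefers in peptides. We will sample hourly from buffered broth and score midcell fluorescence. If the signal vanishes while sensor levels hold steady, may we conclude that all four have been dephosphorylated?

Best answer: You are assuming that everything with the right short signature contributes to the readout. Among intact proteins, one can account for nearly all the binding, probably because it makes an extra contact or presents most of the accessible sites.

Your signal could thus disappear when just one substrate is dephosphorylated or degraded, while the other three stay phosphorylated. You would overstate the shutdown.

Sharing a +3 residue does not make proteins equal FHA targets in cells, and swapping motifs may not broaden the readout. Change each threonine to alanine separately, checking morphology, to learn which you are watching. If one dominates, compare domains with other preferences to probe availability. Also model the full proteins, and mutate any distinctive outside contact on the substrate, the sensor and both. Report fluorescence as a readout of that one target, and measure phosphorylation of the other three directly.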